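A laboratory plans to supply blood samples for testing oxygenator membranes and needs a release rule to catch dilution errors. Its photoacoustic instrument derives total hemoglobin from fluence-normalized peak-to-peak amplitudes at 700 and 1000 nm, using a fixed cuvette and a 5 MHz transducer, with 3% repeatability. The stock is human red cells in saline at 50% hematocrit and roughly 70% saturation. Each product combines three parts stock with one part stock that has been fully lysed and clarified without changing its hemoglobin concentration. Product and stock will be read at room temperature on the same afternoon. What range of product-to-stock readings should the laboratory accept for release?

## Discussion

Mass balance says product and stock contain the same total hemoglobin, so the tempting rule centers on 1.00. Two independent readings at 3% give about 4.2% uncertainty in their ratio, suggesting 0.92 to 1.08. But that assumes a gram of hemoglobin makes the same sound inside and outside a cell.

Temperature drift should be small on one afternoon, and the cuvette geometry cancels. Lysate may pick up oxygen, but two wavelengths should largely separate saturation from concentration. At 5 MHz the acoustic wavelength is about 300 micrometers, so individual cells are unresolved, which initially seems reassuring.

However, pressure is generated where the light is absorbed. Heat takes microseconds to leave a red cell, longer than the 0.2 microsecond acoustic period, so the thermal expansion of the absorbing compartment matters. In stock, all the hemoglobin sits in cytoplasm at roughly 33 g/dL. In product, a quarter sits in extracellular fluid at roughly 7 g/dL. At room temperature, that watery solution should convert heat to pressure considerably less efficiently. Lysis also reduces scattering, changing the light distribution inside the cuvette in a way that normalizing to incident fluence cannot correct. Both wavelengths are affected, so a correct product could look like a dilution error.

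I expect an intact product to read low, perhaps by around a tenth. I am fairly confident that equality is unsafe to assume, but much less sure of the size, since scattering could shift it either way. These facts therefore do not support a numerical release range for the samples as supplied.

I would fully lyse a test aliquot of both product and stock, without dilution, and accept 0.92 to 1.08 on those readings, which should pass about 95% of correct batches. Confirm that window once against a chemical hemoglobin assay. It will catch substantial saline dilution, though not a wrong proportion of lysate, which leaves total hemoglobin unchanged.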